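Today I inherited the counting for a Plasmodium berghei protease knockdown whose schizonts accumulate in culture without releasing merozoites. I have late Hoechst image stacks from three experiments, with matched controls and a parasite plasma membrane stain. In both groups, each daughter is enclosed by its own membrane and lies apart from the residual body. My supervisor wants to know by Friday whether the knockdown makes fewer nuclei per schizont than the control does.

Each daughter already has its own membrane, which tells me these schizonts are fully segmented. That settles how I can count them.

I would distrust DNA spots if the parasites had stalled before segmentation. Plasmodium separates its chromosomes without opening the nuclear envelope, and the last nuclear division comes as the daughters form. An earlier arrest can therefore leave several spots in one nucleus, which calls for separate Giemsa and Hoechst tallies. Here, spots in different daughters cannot share an envelope, so the ordinary Hoechst count will do.

I will code the filenames and score 100 intact schizonts per group in each experiment, excluding red cells that carry more than one schizont. Stepping through each stack should keep me from missing overlapping nuclei or counting any twice. Then I will plot the distributions and compare the groups using one mean per experiment.

I can label the result as nuclei per schizont. If the numbers match, I will report that the knockdown makes the usual number of daughters, with a defect consistent with failed release.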